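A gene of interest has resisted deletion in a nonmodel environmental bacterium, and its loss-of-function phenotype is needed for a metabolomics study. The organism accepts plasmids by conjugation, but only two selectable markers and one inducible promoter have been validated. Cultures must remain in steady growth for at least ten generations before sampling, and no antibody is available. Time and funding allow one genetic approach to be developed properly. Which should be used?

I would delete the gene while supplying it from an inducible plasmid, then try to cure the plasmid. The gene may be essential, but biased recombination or slow growth can also hide a viable mutant. A null gives steady growth with no residual protein to measure, and if curing fails you already have a depletion strain.

- Use one marker for the plasmid and the other for the deletion, with inducer present. Freeze this strain, passage without inducer or the plasmid's antibiotic, and replica plate for sensitive clones.
- Confirm gene and plasmid loss by PCR. Sequence the parent, intermediate and cured clones, and test any extra mutation. Assay the null beside wild type without antibiotic or inducer.
- If the mutant keeps a plasmid that wild type readily loses, or cured clones are very sick or need suppressors, titrate the inducer to find two or three levels that slow growth by roughly 10 to 40%. Leakiness can hide the phenotype, so check by RT-qPCR and ideally targeted mass spectrometry.
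- Allow five or more generations for existing protein to dilute and the growth rate to settle, then count your ten, using serial dilution or a turbidostat.
- Run about five independent cultures per condition. A control slowed by other means helps identify metabolites that simply follow growth rate.

Escape mutants are a risk, so start from fresh colonies and reject cultures that speed up. Harvest at matched density by fast filtration and cold solvent quenching, and take RNA at the same time.

If recombination is poor even at other loci, choose inducible CRISPR interference instead. Build one conjugative plasmid with inducible dCas9 and a constitutive guide. Test dCas9 for toxicity first, and weaken its ribosome binding site if necessary. Try four to six guides that pair with the nontemplate strand early in the coding sequence. Keep two, since agreement argues against off-target effects, and include a nontargeting guide with the same inducer. If the response is all or nothing, use mismatched guides at full induction. Check the operon structure before cloning, because CRISPRi also silences downstream genes. Your second marker lets you supply those separately or rescue with a guide-resistant copy of the target.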